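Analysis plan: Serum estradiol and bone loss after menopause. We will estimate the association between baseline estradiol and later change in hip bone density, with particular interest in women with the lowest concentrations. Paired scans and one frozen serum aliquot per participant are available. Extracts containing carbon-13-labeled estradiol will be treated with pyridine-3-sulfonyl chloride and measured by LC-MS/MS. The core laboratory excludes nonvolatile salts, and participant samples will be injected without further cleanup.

The customary organic replacement for carbonate buffer is 4-dimethylaminopyridine (DMAP), but with this reagent it is likely to yield less than half as much derivative. At constant noise, the quantification limit would more than double. The labeled standard would correct concentrations without recovering signal, so the women of greatest interest could become indistinguishable below the limit.

We will therefore use quinuclidine, which is expected to equal carbonate. DMAP's effectiveness with the activated aryl fluoride MPDNP-F does not justify using it for sulfonylation. Because the preference has a slim evidence base, the following work will precede any thawing of participant samples.

1. Dried extracts of pooled serum will receive the sulfonyl chloride and quinuclidine free base in acetonitrile. The base will cover the HCl generated, with an additional equivalent if the reagent is supplied as its hydrochloride.
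2. Initial incubation will last 15 minutes at 60 °C. These are dansylation conditions and require confirmation for our reagent.
3. Base concentration and incubation time will be varied across replicate spiked extracts and fixed on the signal plateau.
4. Since a plateau can occur at poor conversion, equal estradiol amounts will also be derivatized in carbonate buffer. Both sets will undergo the same desalting.
5. Relative yield will be 100 × (absolute product area with quinuclidine)/(absolute product area with carbonate), with a target near 100%. Internal standard ratios would mask losses and will not be used here. Any claim of complete conversion will require measuring residual estradiol.
6. Suppression will be assessed by post-column infusion of preformed derivative during a reaction blank run. Early-eluting base will be diverted to waste, and the quantification limit will be established in serum matrix.

We will then model bone density change against log estradiol, treating results below that limit as left-censored and reporting their proportion.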